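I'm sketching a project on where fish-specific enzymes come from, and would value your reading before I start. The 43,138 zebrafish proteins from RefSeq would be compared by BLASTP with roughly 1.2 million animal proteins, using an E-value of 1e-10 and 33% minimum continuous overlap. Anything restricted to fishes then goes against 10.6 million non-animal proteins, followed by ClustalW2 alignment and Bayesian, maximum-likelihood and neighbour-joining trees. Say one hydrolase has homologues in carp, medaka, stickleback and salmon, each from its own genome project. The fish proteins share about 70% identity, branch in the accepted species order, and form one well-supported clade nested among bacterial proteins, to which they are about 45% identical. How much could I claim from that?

A fish protein nested among bacterial ones first makes me wonder whether bacterial DNA got into an assembly. But what would that require here? Four separate genome projects would each need to pick up a related bacterial gene, and those contaminants would have to form their own clade and happen to reproduce the fish species tree. A shared reagent contaminant would give nearly identical sequences, whereas yours differ by about 30%. That looks like a gene diverging inside fish genomes, so I'd set contamination aside.

The nesting gives you the direction, from bacteria to fish. Inheritance from a much older ancestor would need many independent losses and would not readily explain that position. The single clade points to one acquisition, although 45% identity is too distant to name a donor species.

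You could claim strong phylogenetic evidence for a single horizontal transfer of a bacterial hydrolase gene into the fish lineage, no later than the common ancestor of zebrafish, carp, medaka, stickleback and salmon, followed by vertical inheritance.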